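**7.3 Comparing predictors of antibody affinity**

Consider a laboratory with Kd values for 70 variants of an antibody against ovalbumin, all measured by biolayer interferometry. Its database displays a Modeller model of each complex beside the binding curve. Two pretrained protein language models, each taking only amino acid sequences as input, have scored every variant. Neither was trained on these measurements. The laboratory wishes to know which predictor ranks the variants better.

Such data arise when each variant is expressed and assayed, and its sequence is separately passed to a predictor. When a predictor reads modeled coordinates, its accuracy also depends on the modeling program, and a second builder should be tried before rejecting it. These predictors never see the database's structures, so rebuilding could not change a single score.

The standard comparison is therefore correct. Orient both scores so that higher means better, calculate each one's Spearman correlation with −ln Kd, and bootstrap the difference over variants. Prefer one predictor if the interval excludes zero.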